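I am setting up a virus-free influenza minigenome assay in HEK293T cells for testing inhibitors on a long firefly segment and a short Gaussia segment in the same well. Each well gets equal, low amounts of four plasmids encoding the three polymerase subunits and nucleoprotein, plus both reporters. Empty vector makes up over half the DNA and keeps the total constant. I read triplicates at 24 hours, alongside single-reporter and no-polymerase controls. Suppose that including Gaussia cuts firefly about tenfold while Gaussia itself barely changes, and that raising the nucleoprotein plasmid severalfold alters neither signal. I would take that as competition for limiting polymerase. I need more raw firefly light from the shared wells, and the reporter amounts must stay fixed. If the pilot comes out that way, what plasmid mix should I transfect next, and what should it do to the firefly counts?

That pattern would fit your interpretation. A short segment is copied faster and can take a growing share of a scarce polymerase pool, leaving the long one behind. Constant total DNA makes a transfection artefact unlikely, and the no-polymerase wells will expose light made independently of viral transcription. Competition between the reporter plasmids for cellular transcription remains possible, but it explains the strongly one-sided loss less naturally.

What does the nucleoprotein result actually establish? It shows that nucleoprotein is sufficient at your present, low polymerase level. It does not tell you how much is spare. Every new genome and antigenome must be coated as it is made, so more polymerase means more demand for nucleoprotein, and the long segment needs more per copy.

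If you raised only the three polymerase plasmids, you could simply exchange one shortage for another. Poorly coated products would fail to become useful templates, and firefly might stall or even fall. The shared wells could meanwhile look more like the single-reporter wells, suggesting that you had relieved competition, without giving you any more light. Since raw counts are what you need, nucleoprotein should rise too. Your pilot would already have shown that extra nucleoprotein does no harm.

There is room for this, because empty vector exceeds half the DNA and doubling all four protein plasmids must therefore fit. A much larger increase is less predictable, since the plasmids share the cell's expression machinery and the PA plasmid can also produce the host shutoff protein PA-X.

I would next transfect twice the original amounts of PB2, PB1, PA and nucleoprotein, subtracting the addition from empty vector and leaving both reporters fixed. Keep the original mix on the same plate and judge the change by raw firefly counts. I expect them to rise, perhaps around twofold, while remaining below those of firefly alone with the same mix. I am reasonably confident of the direction and much less so of the size, because the short segment keeps its advantage.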